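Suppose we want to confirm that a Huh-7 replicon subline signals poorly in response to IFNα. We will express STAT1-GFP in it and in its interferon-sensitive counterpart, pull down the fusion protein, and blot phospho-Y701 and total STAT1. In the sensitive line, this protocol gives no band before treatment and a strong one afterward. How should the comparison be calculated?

Compare phospho-Y701 divided by total pulled-down STAT1 directly between the treated lines. Band intensity scales with protein recovered times the fraction phosphorylated, so dividing by recovery leaves a measure of resting plus induced phosphorylation. When the resting term is large, as it can be in STAT1-transfected mouse fibroblasts, it can conceal a missing response. Here the sensitive line is blank until stimulated, so its ratio reflects induction. Proceed as planned, and read a missing or much smaller ratio in the subline as defective signaling.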